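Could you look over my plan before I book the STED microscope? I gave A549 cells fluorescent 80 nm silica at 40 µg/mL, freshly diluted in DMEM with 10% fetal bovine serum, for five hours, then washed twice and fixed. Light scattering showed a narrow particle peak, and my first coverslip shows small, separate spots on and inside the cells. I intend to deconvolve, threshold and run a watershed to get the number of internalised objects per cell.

A hasty decision to redo the exposure would waste usable coverslips. Counting can fail after serum-free exposure, when silica that looks dispersed by light scattering forms micrometre-sized clumps on membranes, saturating the detector and defeating segmentation. Your exposure medium contained 10% serum, which prevents those clumps at doses like yours, and the separate spots confirm dispersion on the cells themselves.

Go ahead as planned. Acquire whole-cell stacks, deconvolve, apply Otsu thresholds and split by watershed. Count the spots entirely inside the filled membrane outline, and report them as objects per cell.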